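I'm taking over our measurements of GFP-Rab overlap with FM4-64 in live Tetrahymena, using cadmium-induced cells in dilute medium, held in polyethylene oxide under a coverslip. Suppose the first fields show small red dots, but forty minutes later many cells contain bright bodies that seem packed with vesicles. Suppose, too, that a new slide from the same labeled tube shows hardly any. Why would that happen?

I should try swapping slides sooner, while imaging early, checking the red channel and logging slide age. Cells mounted like mine can develop apparent multivesicular phagosomes that gather FM4-64, and I could mistake them for endosomes. A rise with time would fit the limited, qualitative evidence. The new slide would implicate mounting without explaining the mechanism, which might be stress or ordinary feeding on polymer and labeled membrane. Choosing cells with few or none is a usable backup, though its accuracy benefit is unproven. I'll start by retiring each slide before affected cells become common.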